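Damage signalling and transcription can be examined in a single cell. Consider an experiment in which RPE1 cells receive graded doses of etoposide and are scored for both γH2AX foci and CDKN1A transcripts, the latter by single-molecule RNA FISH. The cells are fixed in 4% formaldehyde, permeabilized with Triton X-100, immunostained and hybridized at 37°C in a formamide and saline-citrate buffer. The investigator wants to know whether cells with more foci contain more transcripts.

When histone staining is paired with FISH, first read the list of fixatives. Methanol:acetic acid, used in some Cas9-based DNA FISH protocols, extracts histones and largely abolishes their staining if it precedes the antibodies. In those protocols, one fixes in methanol and completes both antibody incubations before the acid. Counts then generally persist without a crosslinker, although contrast and colocalization may decline. Laboratories differ in their success with that sequence, so it needs checking against methanol-only samples.

Here the fixative is formaldehyde, and no step exposes the cells to acetic acid. The histones remain crosslinked in place, and the standard procedure is appropriate.

Stain and hybridize as planned, using RNase-free reagents and well-separated fluorophores. Include untreated cells, a sample without primary antibody and a sample without probe. Acquire z-stacks at constant settings, segment the cells, and count foci and transcripts with fixed thresholds. Examine their correlation within each dose, since pooling doses can create an association by itself, and repeat with independent cultures. Low focus counts can be interpreted in the ordinary way.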